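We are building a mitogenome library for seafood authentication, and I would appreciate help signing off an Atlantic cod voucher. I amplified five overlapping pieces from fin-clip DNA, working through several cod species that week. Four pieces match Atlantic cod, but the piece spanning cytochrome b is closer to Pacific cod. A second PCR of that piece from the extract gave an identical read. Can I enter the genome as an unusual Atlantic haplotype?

Please hold the entry until you have retested the Atlantic pieces too. So far, the only sequence you have traced back to this extract looks Pacific. The fish or its tube could be mislabeled, and the four agreeing pieces could come from another specimen. Majorities are usually right, but one wrong template tube can supply several reactions.

Align both species and see whether the change of identity falls at your amplicon boundaries. Then go back to the fin-clip extract, as leftover amplicons would perpetuate a mix-up. Sequence the complete cytochrome b piece with its overlaps, alongside newly amplified, species-diagnostic parts of at least one other piece, and ideally all four. Identify each without reference to the others.

If those pieces now read as Pacific, redo the entire mitogenome and revisit the voucher's identification. If everything reads as Atlantic, exchange the whole cytochrome b piece for the new one. If the disagreement stands, look for contamination or a nuclear copy before proposing a biological explanation. Finish by checking the overlap traces and screening that week's other fish for the source and for misplaced pieces of this one.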